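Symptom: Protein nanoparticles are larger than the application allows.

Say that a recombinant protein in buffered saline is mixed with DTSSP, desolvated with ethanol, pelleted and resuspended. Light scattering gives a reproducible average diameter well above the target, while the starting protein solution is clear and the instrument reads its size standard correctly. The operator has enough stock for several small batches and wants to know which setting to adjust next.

What to examine: Look first at when the DTSSP goes in. Adding more to arrest growth can backfire. With the tetrameric M2e protein 4MtG, particles get larger as the dose during desolvation rises and form smaller without it, while the ratio of ethanol to protein solution has only a weak effect. If that is your protein, go straight to the procedure below and expect roughly 200 nm.

Check: The trend is not established for other proteins, so desolvate matched aliquots with zero, low and high DTSSP, fixing the zero-dose batch afterward. Sonicate them all alike. Compare both diameter and protein recovery, since a small reading is of little use if most of the material has dissolved.

Procedure: Use these 4MtG conditions as a starting point for the late-fixed batch.

1. Take 1.2 mL of protein at 3.2 mg/mL in Dulbecco's phosphate-buffered saline (DPBS), without crosslinker.
2. Add 4.8 mL of absolute ethanol dropwise at 1 mL/min, at room temperature and 600 rpm.
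3. Centrifuge for 15 minutes at 15,000 × g at room temperature.
4. Redisperse the pellet in 1 mL of DPBS by sonication. Include any coating protein at this point, for example headless hemagglutinin at about 3 mg/mL.
5. Bring DTSSP to 5 mM and stir at 4 °C for one hour.
6. Stop the reaction with 30 mM Tris-HCl, pH 7.4, for 15 minutes.
7. Centrifuge for 30 minutes at 20,000 × g and 4 °C, then sonicate into 1 mL of DPBS.

Decision: If size stays flat or falls as the early dose rises, vary pH or protein concentration. If the unfixed particles redissolve, try the lowest early dose that holds them together. If the late-fixed batch is smallest and recovery is acceptable, adopt it as your routine preparation.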